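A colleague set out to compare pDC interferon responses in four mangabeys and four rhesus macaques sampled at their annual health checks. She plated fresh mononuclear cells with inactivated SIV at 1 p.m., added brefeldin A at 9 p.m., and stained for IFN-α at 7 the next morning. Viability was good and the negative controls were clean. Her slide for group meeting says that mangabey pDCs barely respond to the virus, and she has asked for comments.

Eight hours passed between virus and brefeldin A. IFN-α induction is well under way within two, and mangabeys shut it down earlier than macaques, so by 9 p.m. much of their cytokine could have escaped. The slide cannot distinguish a short response from a missing one. She should repeat with equally fresh cells, adding 10 µg/mL brefeldin A to both species at 3 p.m. and keeping her harvest time. How much signal this recovers is uncertain, so she should also block parallel wells at 5 and 9 p.m.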